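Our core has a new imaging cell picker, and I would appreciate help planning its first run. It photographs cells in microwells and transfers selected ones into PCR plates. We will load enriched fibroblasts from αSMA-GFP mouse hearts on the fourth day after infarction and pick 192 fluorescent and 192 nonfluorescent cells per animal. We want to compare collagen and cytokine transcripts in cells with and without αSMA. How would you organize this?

The most consequential choice is the signal you pick on. This early, about nine in ten fluorescent cells may contain αSMA, yet only about one in five αSMA-containing cells may fluoresce. Your nonfluorescent plates could therefore hold many myofibroblasts. Choosing the very darkest wells will not identify them.

1. Devote the first run to a day 4 pilot. Stain for GFP and intracellular αSMA, with markers to exclude leukocytes, endothelium and mural cells.

2. Establish image thresholds from injured nontransgenic hearts, uninjured fibroblasts and controls omitting one fluorescent label at a time. Process them all alike.

3. Score each fibroblast in both channels. Divide the double-positive count by all αSMA-positive cells to obtain s, and by all GFP-positive cells to obtain v. Divide the αSMA-positive count by all fibroblasts to obtain p.

4. Estimate the share of dark picks that would contain αSMA using c = p(1 − s)/(1 − ps/v). If half your fibroblasts have the protein, expect this to approach half.

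5. Pick on GFP only if s and v are above 0.9 and c is below 0.1, treating these as working limits.

6. If those limits are missed and day 4 matters, pick on αSMA antibody. Add fixable viability dye and surface stains first, then use RNA-preserving fixation and permeabilization, with RNase inhibitors during staining. Negative picks should lack both signals. This workflow is unproven, so confirm that fixation-compatible extraction recovers enough RNA from single cells.

7. If you need living cells, validate day 10, when both agreement measures can exceed 0.9, and accept the later biology. Live day 4 picks should be described as reporter-positive cells versus a mixed population.

8. Before running the full panel, test spare picks from each group for αSMA protein and Acta2 RNA, paying most attention to the negatives.

These expectations come from sparse evidence in one mouse line, so let your own pilot decide.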